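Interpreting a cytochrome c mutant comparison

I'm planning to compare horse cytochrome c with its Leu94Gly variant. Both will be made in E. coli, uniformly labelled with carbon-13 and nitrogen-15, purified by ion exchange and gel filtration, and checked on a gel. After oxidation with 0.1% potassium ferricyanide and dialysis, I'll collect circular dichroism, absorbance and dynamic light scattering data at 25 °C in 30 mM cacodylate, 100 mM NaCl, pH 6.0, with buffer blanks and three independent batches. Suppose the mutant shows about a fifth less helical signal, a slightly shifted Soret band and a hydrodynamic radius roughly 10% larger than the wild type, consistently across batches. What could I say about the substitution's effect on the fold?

The comparison rests on whether anything besides residue 94 differs between the preparations. Heavy isotopes could in principle affect packing or hydrogen bonding, but carbon-13 and nitrogen-15 barely alter either, and both proteins carry the same labels. For the error not to cancel, labelling would have to remove a fifth of the helical signal selectively from the mutant. That is implausible even for a marginally stable protein.

Concentration is a less certain cancellation. If both samples are quantified with the wild-type Soret coefficient, a changed haem environment could bias the mutant's normalised circular dichroism. Explaining the whole loss would require a concentration overestimate of about 25%, which is large for a slightly perturbed band, although a smaller bias could affect the exact figure. A pyridine haemochrome assay removes this dependence. Neither the Soret position nor the radius relies on that normalisation.

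The mutant could also carry more apoprotein or oligomer, lowering the apparent helicity or raising the scattering radius. However, ion exchange and gel filtration should remove most of these, and haem-free protein cannot shift the Soret band. A little reassociation could inflate the radius, but would not readily explain all three observations. Their agreement is more simply explained by a conformational change, especially as Leu94 packs at the conserved contact between the N- and C-terminal helices, where glycine removes hydrophobic contacts and favours helix fraying.

The results would support the conclusion that Leu94Gly loosens the oxidised fold under these conditions, giving less helix, an altered haem environment and modest expansion. A 10% larger radius corresponds to roughly a third more hydrodynamic volume, well short of complete unfolding. This is consistent with a molten-globule-like state, although these averages cannot distinguish one loosened state from a mixture of native and partly unfolded molecules. Locating the changes would need NMR, and quantifying the stability loss would need denaturation curves.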